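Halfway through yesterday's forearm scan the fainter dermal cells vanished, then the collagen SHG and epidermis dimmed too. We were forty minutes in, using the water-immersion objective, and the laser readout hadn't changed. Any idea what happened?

Most likely the immersion water evaporated or crept away, which loses faint signals first while the laser readout stays steady. Check in this order:

1. Clean and rewet the objective. If the signal returns, top up every 15 minutes or use immersion gel with water's refractive index.
2. Look for air between coverslip and skin. Rewet, retape the ring and support the arm.
3. Refind the skin surface, since a settling arm shifts your depth.

If it stays dim, image a fluorescent standard and measure power after the objective, because the readout misses downstream alignment drift. Save a reference SHG frame at the start of the next scan, and exclude yesterday's faded stacks from cell counts.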